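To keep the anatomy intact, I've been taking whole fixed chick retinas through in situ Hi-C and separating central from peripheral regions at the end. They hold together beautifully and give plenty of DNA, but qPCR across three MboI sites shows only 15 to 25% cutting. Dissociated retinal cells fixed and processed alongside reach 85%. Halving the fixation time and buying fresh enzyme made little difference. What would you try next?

Separate central from peripheral retina right after fixation, then release nuclei from each piece before digesting. You keep the regional information, and your 85% control already shows that the enzyme and fixation work. That leaves access as the likeliest problem, since MboI can cut poorly in fixed tissue thicker than about 10 µm. A whole retina is many times that, with densely packed layers between two limiting membranes.

Go back to your standard fixation, remove the vitreous and pigment epithelium, and flatten the retina with relief cuts. Punch out the regions using the optic nerve head and pecten as landmarks, photographing them so you can match positions between eyes. Leave the pieces in lysis buffer with 0.2% Igepal on ice for 20 minutes, Dounce, filter at 40 µm and check for free nuclei. If they resist, dissect fresh and dissociate each region before fixing, as for your control.

Intact tissue may also carry SDS into the digest. To distinguish that from poor penetration, compare nuclei, an intact piece and an intact piece given extra Triton washes, using your existing qPCR. Rescue by washing implicates SDS, whereas rescue only in nuclei points to access. I'd want at least 70% cutting before ligating.

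If you need the layers preserved, try floating 8 to 10 µm vibratome sections, first fixing in 1% PFA for four hours at 17°C to firm the tissue. The thickness limit in retina may differ, so repeat your qPCR and confirm even biotin fill-in with fluorescent streptavidin. I wouldn't sequence the existing preparations, as their contacts probably come mostly from surface cells.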